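A hasty reader credits anatomy when brain-image smoothing that respects tissue boundaries outscores ordinary smoothing. But the boundaries also leave fewer voxels to average, and if the score penalises averaging, that method can win just by doing less. Any score with a second input can flatter the wrong contestant.

Exercise.

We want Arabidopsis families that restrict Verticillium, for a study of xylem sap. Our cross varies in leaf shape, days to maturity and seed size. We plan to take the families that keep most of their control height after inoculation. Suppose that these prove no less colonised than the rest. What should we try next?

Solution. Relative height corresponds to the imaging score, and developmental speed to the amount of averaging. In this system slow families tend to be more stunted yet less colonised, so a stricter height cutoff would probably collect fast, well-colonised families and discard useful slow ones.

Even traits with separate loci can correlate through development time, so calculate that route first. Time maturity in mock-inoculated plants, and multiply its correlation with relative height by its correlation with colonisation. Two values near −0.55 predict about +0.3, although your own cross may differ. Unlike smoothing, maturity cannot be dialled to match, so use a partial correlation to see what association remains. Then choose the sap donors directly on colonisation, plating shoot tips when each family's first fruits mature.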